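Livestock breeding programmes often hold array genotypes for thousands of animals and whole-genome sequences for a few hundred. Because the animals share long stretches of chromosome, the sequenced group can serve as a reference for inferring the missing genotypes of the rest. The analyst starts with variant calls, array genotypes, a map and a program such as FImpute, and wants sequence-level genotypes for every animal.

Most people first submit every variant that passes quality filters. However, FImpute can abort a whole chromosome over a few megabases where sequence variants are unusually dense and array markers sparse. Even when it finishes, such regions impute poorly, and chromosome averages hide them.

Before building inputs, count both kinds of site in non-overlapping 1-Mb windows. Flag windows with few markers, especially those with excess variants. No cutoff is validated, so compare with each chromosome's median.

If a chromosome aborts, delete its most extreme flagged block from the reference genotypes, target genotypes and map, renumber the marker indices and rerun. For FImpute 2.2 on sheep assembly OAR 3.1, remove 70–74 Mb of chromosome 10 at the outset. Evidence for that interval is limited, so check it against your own counts.

Other flagged windows can stay. Assess them by five-fold cross-validation, withholding sequenced animals of the target breed from the reference and masking them to array density. Distrust associations in windows where true and imputed genotypes correlate below about 0.7, and report deleted intervals as untested.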